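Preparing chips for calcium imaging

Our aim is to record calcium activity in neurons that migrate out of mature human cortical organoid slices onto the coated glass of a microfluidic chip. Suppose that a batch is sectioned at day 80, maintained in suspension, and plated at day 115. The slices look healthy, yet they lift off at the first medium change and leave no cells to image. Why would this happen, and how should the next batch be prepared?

Slices that have floated for weeks, or even days, fail to attach to coated glass in these chips. Freshly cut ones attach and send out cells. Nobody knows the cause. The cut face may heal and lose its adhesiveness, or the slice may curl until too little of it touches the glass, but neither idea has been tested.

1. Leave the organoids intact until the day you load the chips. This matters most, because it removes the period of floating, and the recordings depend on outgrowth from attached tissue.

2. Have the chips coated and ready before cutting, so that slices are never left waiting for a surface.

3. Cut at 200–250 µm on plating day. Expect some core necrosis beyond about 100 days of age. Cutting earlier limits it, but sacrifices attachment.

4. Let the slices recover in the incubator for 1–3 hours, then plate. This timing works in practice, though it has had no direct comparison with delayed plating, and three hours is not a measured cutoff.

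5. Keep slices with holes in the middle. The dead centre of a cortical organoid tends to fall out at cutting or within a few days, and the remaining ring attaches and sprouts.

6. Count attached slices after the day-two medium change, and inspect outgrowth on day four. These checks tell you which chips are worth taking on to imaging. If fresh slices also fail, examine the coating, handling and tissue health.

7. Before allowing any storage period, test it on several organoids from one batch. Slice half early and float them for that period, cut the rest on plating day, and plate about ten slices per group identically. Score them as in step 6. This reveals whether the wait matters, but not why. Allow it if both groups attach and sprout well, and otherwise keep to same-day cutting.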